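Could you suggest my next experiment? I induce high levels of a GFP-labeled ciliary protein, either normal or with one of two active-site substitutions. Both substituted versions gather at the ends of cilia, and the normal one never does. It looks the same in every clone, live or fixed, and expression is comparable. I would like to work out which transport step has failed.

Find out first whether the gathering needs GFP. Many GFP variants stick weakly to one another, and may retain a protein once a mutation lets it concentrate locally. Your normal protein might never reach that concentration, even at equal expression. Your alleles, clones and preparations all share the label, so their agreement cannot clear it.

Remake the normal and mutant constructs with an unrelated monomeric tag, changing nothing else, and compare them with the originals at similar levels. Pursue transport if the difference survives. Otherwise, treat it as a probable tag artifact.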